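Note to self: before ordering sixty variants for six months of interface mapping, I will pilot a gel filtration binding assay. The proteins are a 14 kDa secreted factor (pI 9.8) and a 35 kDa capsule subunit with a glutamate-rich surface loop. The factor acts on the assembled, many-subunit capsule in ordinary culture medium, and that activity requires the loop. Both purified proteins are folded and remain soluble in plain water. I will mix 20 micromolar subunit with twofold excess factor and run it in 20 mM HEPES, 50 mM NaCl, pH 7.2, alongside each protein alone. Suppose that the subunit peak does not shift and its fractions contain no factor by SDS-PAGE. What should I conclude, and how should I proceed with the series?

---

For factor to appear in the subunit fractions, it has to bind at these concentrations and then stay bound, or keep rebinding, while the column dilutes and separates the pair. An empty lane could therefore mean either no interaction or a weak, short-lived one.

Is there reason to expect weakness? Activity is seen on an assembled capsule, where many acidic loops lie close together. A basic factor could touch several at once, or be recaptured by a neighbour after letting go. My isolated subunit offers one loop. A real contact with a dissociation constant of a hundred micromolar could work well on the capsule and vanish on my column.

Misfolding is a poor explanation, since both proteins are folded. Poor resolution could conceal a peak shift, but would not remove factor from the gel. I am tempted to dismiss salt too, because 50 mM is already well below culture medium. But that comparison assumes the same binding partner. The capsule may tolerate salt through its many loops, while a single loop is still screened too strongly. The opposite charges suggest that removing salt could strengthen the contact substantially, and both proteins stay soluble in water, so I have room to try.

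That move has costs. Oppositely charged proteins can associate indiscriminately at low ionic strength, so co-elution would need to depend on the loop before I trusted it. A protein with a pI of 9.8 may also stick to the resin, which my factor-alone run will reveal as late elution or poor recovery.

I am confident that the negative pilot does not exclude binding, though much less sure that I can rescue the assay. I will hold the order and repeat the pilot with no added NaCl, in dilute HEPES at the same pH, including one subunit variant with its loop glutamates neutralized. If the factor is recovered and travels with wild type but not with that variant, I will order the series and map under those conditions. Otherwise, the sixty variants wait for a binding assay built on assembled capsules.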